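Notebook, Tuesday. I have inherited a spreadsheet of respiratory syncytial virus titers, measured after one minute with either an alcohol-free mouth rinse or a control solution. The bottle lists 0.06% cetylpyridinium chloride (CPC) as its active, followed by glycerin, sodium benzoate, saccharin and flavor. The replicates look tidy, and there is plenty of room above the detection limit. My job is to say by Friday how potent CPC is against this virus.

I doubt the other ingredients kill much virus, but could they get in CPC's way? Benzoate could, possibly by encouraging micelles that leave less CPC free. Tidy replicates would never show me that.

Is there enough to matter? Millimolar concentration is 10,000 × percent (w/v) / molecular weight, making CPC about 1.8 mM. Even 0.1% sodium benzoate would be about 7 mM. I'll ask for the real amount, and for that of saccharin, another aromatic anion.

Above all, I need plain 0.06% CPC tested next to the rinse. I'll also add each suspect back separately, then together, to see whether I can reproduce the bottle's performance. Every tube gets the same pH, soil and minute of contact, followed by a spin column, with recovery and cytotoxicity checks. I'll compare log10(control titer / treated titer) and look for losses larger than the scatter. If the tubes all bottom out, I'll repeat with briefer contact.

The benzoate evidence is too slim to justify adjusting the spreadsheet. If the bench work isn't ready by Friday, I'll write that these values describe the rinse, probably understate CPC, and need a direct comparison.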